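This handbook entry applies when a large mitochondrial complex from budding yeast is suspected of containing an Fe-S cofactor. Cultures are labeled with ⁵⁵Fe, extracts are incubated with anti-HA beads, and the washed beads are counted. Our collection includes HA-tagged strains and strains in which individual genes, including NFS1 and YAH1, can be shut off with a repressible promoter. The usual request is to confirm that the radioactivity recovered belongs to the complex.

Bead counts come from both protein-bound iron and stray iron that survives washing. Shutting off core factors such as Nfs1 or Yah1 turns on iron uptake and causes mitochondrial iron deposits. These may follow a large complex onto beads, so counts can increase while its cluster is being lost.

1. Choose a strain tagged on a nonligating subunit, so that the bait survives the depletion.
2. Include an unrelated HA-tagged mitochondrial protein, which shows how much iron is recovered nonspecifically.
3. Repress the subunits that ligate each cluster, leaving the assembly machinery intact. This is the essential choice, because it can remove the site without causing iron overload.
4. Compare extract ⁵⁵Fe per milligram of protein. Reject the comparison if it differs appreciably, because background may have shifted.
5. Normalize bead counts to input protein. A decline toward the unrelated bait supports specific binding, although it does not identify the cluster type.
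6. Immunoblot the bait and partners, because the complex may have dissociated.

This precaution comes from mammalian work, and findings elsewhere vary. Core-factor shutoff may serve well for small soluble proteins. Before using it, test its effect on extract iron and control beads.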